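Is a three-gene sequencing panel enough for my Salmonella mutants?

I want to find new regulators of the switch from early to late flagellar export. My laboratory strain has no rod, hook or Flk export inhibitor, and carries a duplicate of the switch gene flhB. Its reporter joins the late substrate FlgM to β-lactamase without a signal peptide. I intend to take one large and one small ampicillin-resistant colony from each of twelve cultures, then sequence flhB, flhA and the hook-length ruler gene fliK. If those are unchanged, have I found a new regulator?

Ampicillin resistance shows that β-lactamase reached the periplasm, but it does not show how it got there. In your Salmonella background, this selection yields two classes that your panel misses. One has mutations in secY, can account for about half of colonies chosen by size, and very likely uses the general Sec pathway. The other has mutations in the flagellar pore genes fliP, fliQ or fliR. Three unchanged genes would therefore be no evidence of a new regulator.

Before ordering any sequencing, delete fliP in a copy of each of the 24 isolates. This shuts down flagellar export. Streak each deletion beside its original on the selection medium.

Anything that still grows is nonflagellar, so take it off your candidate list. To identify it, read secY and the junction upstream of the reporter, where a deletion can attach a signal peptide.

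Keep the isolates that become sensitive. Map and sequence their mutations, replacing your panel with the whole flhBAE and fliE–fliR regions.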